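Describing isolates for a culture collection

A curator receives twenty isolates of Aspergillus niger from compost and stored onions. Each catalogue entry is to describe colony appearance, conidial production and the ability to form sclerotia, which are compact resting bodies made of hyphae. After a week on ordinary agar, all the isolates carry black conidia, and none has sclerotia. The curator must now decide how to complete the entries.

An ordinary plate is a poor test of this ability. Even the common laboratory strain, which normally makes essentially no sclerotia, forms them abundantly when exposed to the detergent Triton X-100 on a suitable medium. Many wild isolates also respond.

Prepare dedicated plates with 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100 per litre. The base is critical, since induction fails on Aspergillus minimal and complete media. Spread 25–100 conidia per 9 cm plate, and include detergent-free controls and a known responder. Incubate at 30°C under consistent lighting. On day six, examine the margins of well-separated colonies with a stereomicroscope and calculate sclerotia per colony. Inspect again on day fourteen for late formation.

Before listing an isolate as unresponsive, confirm that it grew adequately, then try 0, 0.05, 0.1, 0.5 and 1% Triton and a second permissive base, such as oatmeal agar. The evidence is qualitative and responses vary, so repeat about three times. Catalogue the result as "Triton-induced sclerotia", which implies nothing about fertility. Other species require their own validation.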